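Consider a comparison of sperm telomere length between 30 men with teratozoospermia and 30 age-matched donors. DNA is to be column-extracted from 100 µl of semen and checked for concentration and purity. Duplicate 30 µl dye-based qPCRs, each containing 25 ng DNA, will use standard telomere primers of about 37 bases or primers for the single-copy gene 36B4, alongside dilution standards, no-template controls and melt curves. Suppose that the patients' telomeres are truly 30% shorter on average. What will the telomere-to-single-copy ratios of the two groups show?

Telomere primers are repetitive, and the dye reports any double-stranded product, so primer dimers could in principle add signal and compress the group difference. However, the standard primers carry deliberate mismatches that suppress dimer extension, and 25 ng of DNA supplies roughly 7,500 haploid genomes, each rich in telomere repeats. Genuine product should appear many cycles before any background. A ten-cycle lead would put dimers or stray DNA at roughly 0.1% of the signal, and the no-template controls and melt curves would reveal anything substantial.

The patients' mean ratio will therefore be about 0.7 times the donors', equivalent to roughly half a cycle. Individual values will overlap, but 30 men per group should show the difference clearly.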